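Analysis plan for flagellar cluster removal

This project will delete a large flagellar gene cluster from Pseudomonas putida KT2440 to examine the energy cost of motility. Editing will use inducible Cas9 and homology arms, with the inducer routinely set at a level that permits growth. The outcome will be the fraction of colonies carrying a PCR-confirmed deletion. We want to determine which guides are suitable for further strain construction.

Rejecting guides after mild induction alone could misclassify usable ones. Brief, strong induction rescues some in Myxococcus xanthus, though whether that extends to Pseudomonas is unknown. For each negative guide, we will split one preculture into uninduced, mildly induced and pulsed cultures. The pulse will last one generation at five times the growth-stopping concentration, an untested first guess. We will plate without inducer, count survivors, screen about 300 colonies each by PCR, and repeat. Poor survival will prompt a gentler pulse. Given adequate survival, we will adopt pulsing if deletions increase and reject guides still yielding none.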